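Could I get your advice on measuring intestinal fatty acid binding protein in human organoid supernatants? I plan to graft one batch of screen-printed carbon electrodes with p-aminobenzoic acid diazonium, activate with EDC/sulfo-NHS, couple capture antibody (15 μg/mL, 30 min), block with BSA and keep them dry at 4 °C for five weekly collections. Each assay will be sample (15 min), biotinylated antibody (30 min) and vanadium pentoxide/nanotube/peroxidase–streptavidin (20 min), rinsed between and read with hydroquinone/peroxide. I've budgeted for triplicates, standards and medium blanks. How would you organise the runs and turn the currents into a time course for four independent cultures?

I picture the antibody first: tethered to carbon, surrounded by BSA, then dried and left cold for about a month. It cannot readily wash away, but some molecules may unfold. A 20% loss of response would look like a similar biological decline if I reused the first week's curve. However, standards on equally aged electrodes experience the same loss, so it cancels. Ageing would then matter only if it pushed samples below quantification, which seems unlikely for comfortably measurable samples and sealed, desiccated sensors.

The binding protein has its own wait. It leaks from damaged or shed enterocytes and accumulates until the medium changes. Three days of accumulation could give roughly three times one day's amount, so I'd fix the interval, say at 24 hours, along with medium volume and time since passage. I'd promptly spin out cells that could release more.

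I'd keep your plan and run each collection with its own fresh standards in complete medium, blanks and all four cultures in triplicate. Let electrodes warm before unsealing, assign them randomly and stagger additions to keep incubations equal. Include a single-use aliquot of one control pool, stored at −80 °C, to check agreement between weeks.

Convert blank-subtracted currents using that day's curve, correct for dilution and average the triplicates. Plot four trajectories in ng/mL with their mean, treating week as a repeated measure with n = 4. Multiplying by medium volume and dividing by the collection interval gives net release per culture per day.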